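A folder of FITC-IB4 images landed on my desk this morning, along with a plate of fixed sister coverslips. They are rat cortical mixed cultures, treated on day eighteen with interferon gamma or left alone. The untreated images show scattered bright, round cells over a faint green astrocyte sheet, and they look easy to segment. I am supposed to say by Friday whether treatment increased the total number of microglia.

What catches my eye is that the untreated images show no branched cells. A quiet culture on astrocytes should contain many ramified microglia. They may be sitting in that faint green sheet, since IB4 can stain them too weakly to stand out. If so, my baseline is too low, and cells that rounded up after treatment would look like new arrivals. Turning down the threshold would just pick up astrocytes.

I will stain the sisters together for Iba1, IB4 and nuclei, making sure the antibody resolves thin processes in controls. Then I will photograph at least ten random fields per culture at one set of exposures, without using green to choose them. My answer will come from the density of nucleated Iba1-positive cells. Those that are also round and lectin-bright will go in a separate column.

Support for my suspicion is only qualitative, so I will mark control cells in green first, switch on Iba1, and tally the misses by shape. A sugar-competition control would test specificity but could never show me an overlooked cell.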